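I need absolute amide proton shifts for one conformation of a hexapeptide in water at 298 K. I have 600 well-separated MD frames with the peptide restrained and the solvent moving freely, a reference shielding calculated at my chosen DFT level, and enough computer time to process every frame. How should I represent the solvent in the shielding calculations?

Referencing often spoils absolute shifts, but yours is already matched to your level of theory. What needs more thought is that each frame stops a moving environment at an arbitrary instant. This does harm when a few such instants have to stand for the average. With about five snapshots per state, explicit waters can scatter shifts enough to hide the differences between conformations. Labs disagree on that, so check it if you ever attempt such a comparison.

You, however, have 600 water arrangements around one conformation, and want only their mean. The accidents of individual frames will average down, leaving the hydrogen bonding to water that you need. A continuum alone misses that contribution and underpredicts amide proton shifts.

Use the customary explicit shell. Keep the waters within 4 Å, surround the cluster with COSMO (ε = 78.4), and calculate GIAO shieldings. Average over all frames, then convert with δ = σ(reference) − σ + δ(reference).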